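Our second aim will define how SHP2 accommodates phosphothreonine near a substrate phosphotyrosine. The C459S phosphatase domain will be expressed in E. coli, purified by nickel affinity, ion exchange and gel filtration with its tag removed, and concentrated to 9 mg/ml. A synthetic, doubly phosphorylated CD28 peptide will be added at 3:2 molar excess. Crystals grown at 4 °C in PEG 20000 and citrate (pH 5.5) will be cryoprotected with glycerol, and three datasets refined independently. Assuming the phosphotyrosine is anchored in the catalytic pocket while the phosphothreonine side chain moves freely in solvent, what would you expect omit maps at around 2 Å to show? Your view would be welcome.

I would expect strong, well-defined omit density for the phosphotyrosine and the adjacent peptide backbone, with weak or absent density for the phosphothreonine side chain, especially its phosphate. The peptide ends will probably fade out as well.

A crystallographic map averages over all the molecules in the crystal. The anchored phosphotyrosine occupies the same position in each bound copy, with its phosphate held by the P-loop and Arg465 and its ring packed against Tyr279. At around 2 Å, both the ring and the phosphate should be clear. A freely moving phosphothreonine spreads its electrons over many positions, so even its electron-rich phosphate can fall to the noise level. If the backbone there is ordered, you may see density out to the beta carbon and little beyond it.

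Could the missing density instead mean that the phosphate had been hydrolysed? That is unlikely, because C459S removes the catalytic nucleophile, phosphothreonine is a poor substrate for this enzyme, and the group is chemically stable at pH 5.5 and 4 °C.

Model the peptide as far as the density supports, and either omit the unresolved atoms or retain them with high B factors, stating which you did. The same pattern in all three datasets would support the conclusion that SHP2 accommodates the phosphothreonine by leaving it exposed to solvent, without a defined binding site in this crystal form.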